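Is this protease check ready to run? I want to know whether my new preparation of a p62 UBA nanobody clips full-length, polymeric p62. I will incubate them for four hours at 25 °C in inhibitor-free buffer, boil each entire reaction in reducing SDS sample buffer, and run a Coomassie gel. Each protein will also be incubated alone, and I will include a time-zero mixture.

**Best answer:** You might mistake a nanobody contaminant for a p62 fragment, but the nanobody-only lane takes care of that.

Adding a binder to a polymer does raise another question, because even a distant epitope doesn't guarantee that the assembly survives. One UBA nanobody disrupts p62 oligomers by an unknown mechanism, despite an intact PB1 domain. On a sizing column, p62 then elutes late, near a PB1 mutant, which could pass for proteolysis.

That confusion needs a measurement that depends on native size, or a step that keeps only some particles. You are denaturing the whole reaction, so an uncut chain gives the same band whether or not it was in a polymer. Your nanobody may well disassemble p62 without affecting that reading. Run the gel as planned, load equal volumes, and look for loss of full-length p62 and new fragments relative to your controls.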